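When does a missing signal mean that nothing is there? In a living mouse kidney, calcium dye injected beneath the capsule lights up proximal tubules but hardly marks collecting ducts. Their cells seem silent, probably because the dye seldom reaches them. Delivering it locally through a fine pipette reveals activity.

Leaf hairs collected by gentle stirring seem short of pectin after five minutes in Toluidine Blue, yet turn purple within an hour. Their intact walls probably slow the dye. In each case, an apparent biological absence depends on how the probe was supplied.

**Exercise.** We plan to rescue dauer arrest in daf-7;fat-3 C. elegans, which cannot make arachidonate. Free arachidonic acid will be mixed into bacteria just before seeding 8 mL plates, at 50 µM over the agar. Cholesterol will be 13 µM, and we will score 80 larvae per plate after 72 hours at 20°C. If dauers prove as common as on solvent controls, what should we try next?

**Solution.** The test assumes that an externally applied substance gets to its site of action. If intervening layers exclude it, a responsive system looks indifferent. Here the fatty acid stands where the dyes did, and the worm's membranes replace kidney tissue and plant wall. Moving on to another lipid could mean abandoning the right one.

Neither a pipette nor a longer wait is the known fix in worms. What works is a different chemical form: at 50 µM, methyl arachidonate reduces dauers where the free acid does not. Better permeability is the likely, though unproven, reason.

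Prepare the ester at 100 mM in ethanol (31.9 mg/mL). Mix 4 µL into the bacteria for each 8 mL plate immediately before seeding, and give controls 4 µL of ethanol. Include 90 nM Δ7-dafachronic acid to confirm that the arrest can be rescued, and expect that the ester's rescue may be partial.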